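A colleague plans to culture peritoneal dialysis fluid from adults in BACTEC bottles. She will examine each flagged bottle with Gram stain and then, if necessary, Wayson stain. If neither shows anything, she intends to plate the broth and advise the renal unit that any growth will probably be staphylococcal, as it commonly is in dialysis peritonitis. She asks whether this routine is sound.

Bottles reach this category through false flags or through organisms escaping two smears, so poorly detected species accumulate there. In adult BACTEC blood cultures, roughly half of the isolates that escape are yeasts, almost all Candida albicans. That proportion is unconfirmed for dialysis fluid, but her advice assumes that all species are equally visible. She should check a year's records, tallying each species as seen on Gram, seen only on Wayson or missed twice. Meanwhile, she should plate and reincubate these bottles, and replace the staphylococcal prediction with "yeast not excluded."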